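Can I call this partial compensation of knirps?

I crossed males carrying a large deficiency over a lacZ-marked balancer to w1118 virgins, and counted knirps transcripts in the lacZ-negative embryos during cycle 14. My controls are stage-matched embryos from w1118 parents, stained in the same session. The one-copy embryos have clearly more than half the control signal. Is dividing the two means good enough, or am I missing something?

Yes, dividing the means is fine. The comparison can mislead when the mother carries a multigene deficiency, because her eggs may boost even zygotic transcription and exaggerate compensation. Your deficiency came in through the males, and both groups have w1118 mothers, so maternal genotype is already matched.

Take R as the one-copy mean over the control mean, and report 2R − 1 as the share of lost expression regained. Get a confidence interval by resampling whole embryos. If the interval for R lies above 0.5 and below 1, you can call it partial compensation.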